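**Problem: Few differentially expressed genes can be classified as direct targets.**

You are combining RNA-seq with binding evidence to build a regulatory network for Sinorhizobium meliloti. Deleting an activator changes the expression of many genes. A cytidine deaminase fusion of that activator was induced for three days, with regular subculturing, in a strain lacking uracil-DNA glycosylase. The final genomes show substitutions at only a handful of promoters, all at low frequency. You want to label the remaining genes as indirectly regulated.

**Likely cause.** The harvest may have missed the editing maximum, so hold off on those labels. Although each substitution is permanent, its frequency can rise for about a day and then shrink, at all targets together and under gentle subculturing. Competition from less mutated cells is the probable explanation, though it is not established. Once new editing is set aside, carriers with a fractional growth deficit s have their odds scaled by 2^(−sg) after g generations. Growing a fifth more slowly for ten generations cuts the odds fourfold. Extending induction could therefore make even more direct targets look indirect.

**Remedy.**

1. Confirm that the deaminase is highly active, the linker is short and the attachment is away from the DNA-binding domain. Do not rebuild solely because a late sample is weak.
2. Repeat the induction in three independent cultures, beginning near OD600 1.0 and making a fivefold dilution with fresh inducer at 12-hour intervals.
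3. Locate the maximum before buying more genomes. Reserve pellets at 12, 24, 36, 48 and 72 hours. Sanger sequence several established targets, both strong and weak, and chart the top edited base of each. A rise followed by a fall shows that the first harvest was late. Lacking a time course, use 24 hours provisionally, since this host may peak at another time.
4. Sequence the best time point at around 100-fold coverage. Accept only variants present in every replicate and absent from parent, empty-vector and deaminase-only controls. Be wary of those that unrelated regulators also yield.
5. Seek a motif in the 100 bases flanking each side of promoter edits, and verify new sites with a binding assay.

**Building the network.** Call a gene direct when confirmed binding accompanies altered expression. Leave unedited genes unresolved, because real sites can go unmarked, and never use edit percentages as binding strengths.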